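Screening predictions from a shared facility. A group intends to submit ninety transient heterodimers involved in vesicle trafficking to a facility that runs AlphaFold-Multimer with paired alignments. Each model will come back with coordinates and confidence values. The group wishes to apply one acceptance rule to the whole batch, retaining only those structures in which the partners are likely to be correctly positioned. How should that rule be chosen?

A confidence threshold is the obvious rule, but confidence is not always the best discriminator. With monomer-trained AlphaFold2, unpaired alignments and no templates, interface energy after constrained relaxation sorts pooled transient heterodimers into near-native and incorrect better than pTM or interface pLDDT. Even there, results differ among laboratories. The advantage is unproven for Multimer and for paired alignments, so energy is a starting point that needs a local test.

Submit 20–30 similar complexes of known structure to the same facility, preferably ones outside the predictor's training data, and grade the models by CAPRI criteria. Relax each in FastRelax, constraining backbone and side chains to their initial coordinates without ramping. Obtain the cross-interface binding energy from InterfaceAnalyzer with REF15, treating more negative values as better.

Next, compare ROC AUCs for energy, interface area, interface pLDDT, pTM and Multimer's own ipTM, bootstrapping by complex. Derive the threshold from these models, because cutoffs from another predictor may not transfer. Screen the ninety pairs by energy unless a simpler score clearly performs at least as well.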